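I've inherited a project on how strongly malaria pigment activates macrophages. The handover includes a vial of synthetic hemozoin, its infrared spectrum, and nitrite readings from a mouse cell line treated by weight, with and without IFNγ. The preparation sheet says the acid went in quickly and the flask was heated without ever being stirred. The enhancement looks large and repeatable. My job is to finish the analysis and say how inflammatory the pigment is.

Quick acid addition without stirring catches my eye, because it favors aggregated nanocrystals, and infrared won't reveal them. Weight for weight, they could turn the roughly twofold nitric oxide enhancement of parasite-sized crystals into a threefold one. I'll get scanning electron micrographs and, unless they show uniform 0.8–1.0 µm crystals, resynthesize with slow, stirred acidification.

I mustn't call the old readings an overestimate of natural pigment, though. That can be stronger than acid-precipitated hemozoin, on sparse evidence lacking size measurements. I'll test my verified batch alongside natural pigment, matched for heme, before concluding anything.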